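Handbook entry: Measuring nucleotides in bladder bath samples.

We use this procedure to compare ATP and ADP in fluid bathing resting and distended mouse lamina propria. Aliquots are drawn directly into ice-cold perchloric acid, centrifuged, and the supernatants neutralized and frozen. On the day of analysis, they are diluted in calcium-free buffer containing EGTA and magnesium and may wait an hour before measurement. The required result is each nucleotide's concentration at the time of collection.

This diluent would be a concern if the released enzymes were still active. In that mixture, EGTA with magnesium can hasten ATP hydrolysis while blocking ADP hydrolysis, inflating ADP. Findings vary among laboratories, so anyone handling active samples should check each substrate separately. Our samples, however, have been acid-precipitated before they meet the diluent. The enzymes are gone, and the ordinary assay applies.

1. Thaw the extracts on ice and confirm that they are near neutral pH, because residual acid interferes with measurement and slowly degrades ATP.
2. Take ATP and ADP standards through the same extraction and diluent, so that salts and handling losses match.
3. Dilute the samples as usual and keep them cold, which limits chemical breakdown during the wait.
4. Include a buffer blank and a spiked extract to establish background and recovery.
5. Read each concentration from its standard curve and multiply by the total dilution factor, counting the acid and neutralizer, to recover the bath concentration.

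Report these as the values at collection. No comparison of ion conditions is needed.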